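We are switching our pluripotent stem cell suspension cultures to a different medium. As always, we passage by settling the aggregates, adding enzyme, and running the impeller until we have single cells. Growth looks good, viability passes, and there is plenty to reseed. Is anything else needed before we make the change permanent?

Measure recovery, because a stirred harvest can lose roughly 30–70% of cells after a medium change while viability still passes. Lysed cells are never counted.

Before settling, take a well-mixed sample and digest it without stirring for the same enzyme time. Scale its count to the remaining culture volume, then divide your total harvest by that number. Compare with replicate harvests in your old medium.

A shortfall at equal enzyme exposure suggests shear rather than overdigestion, though this is unproven. Switch only once recovery, expansion, and morphology hold through three consecutive vessel passages.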